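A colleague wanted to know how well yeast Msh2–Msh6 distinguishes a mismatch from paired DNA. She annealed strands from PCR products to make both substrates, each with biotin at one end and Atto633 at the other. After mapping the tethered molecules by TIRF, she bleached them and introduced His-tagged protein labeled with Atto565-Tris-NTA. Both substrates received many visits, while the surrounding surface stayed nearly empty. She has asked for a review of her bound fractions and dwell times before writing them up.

These numbers could include binding to the end dye. Atto633 has been reported to interact with Atto565-Tris-NTA, and that would happen precisely where the DNA sits, however clean the surrounding surface is. Bleaching stops the emission but leaves a product attached that may still stick.

If a fraction p truly binds and a fraction a independently shows artifacts, the observed fraction is p + (1 − p)a. The weaker substrate gains most, so discrimination shrinks. False visits also enter the dwell times.

I recommend repeating the measurement with the dye physically removed.

1. Place an NdeI site about six bases from the labeled primer's 5′ end, and keep biotin on the other primer. Cleavage will release roughly ten nucleotides with the dye.
2. Rebuild both substrates. Verify that each cuts once and retains the full protein footprint with flanking DNA.
3. Choose the enzyme amount and time in a pilot, following spot loss to a plateau beside a no-enzyme control. Aim for about 95% removal.
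4. Stain a spare digested chamber to confirm that the DNA stays tethered.
5. Load and map one substrate, then the other, in the same field with fiducial beads. Minimize bleaching so that disappearance means cleavage.
6. Digest with the lasers off and the stage untouched.
7. Wash away enzyme, fragments, and digestion buffer. Reimage, correct drift, and exclude any remaining fluorescent spots.
8. Begin recording, inject protein, and score the stored positions, using a radius based on measured registration offsets.

The interaction is known only qualitatively, on a polystyrene-coated surface, and its persistence after bleaching has not been established. She should therefore compare cut and uncut paired DNA, using both labeled protein and label alone. If cutting changes nothing, later runs can omit it. Visits that survive cutting may well be real binding to paired DNA.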